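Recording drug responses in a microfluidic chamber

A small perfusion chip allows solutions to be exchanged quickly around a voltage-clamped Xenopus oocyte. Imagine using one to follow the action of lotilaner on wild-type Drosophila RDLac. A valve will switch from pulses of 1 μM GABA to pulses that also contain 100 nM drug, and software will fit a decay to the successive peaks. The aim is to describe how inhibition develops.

Analyze the first drug pulse separately before fitting anything. In previously unexposed cells, lotilaner enlarges that peak, variably but by about 30% on average, and inhibition begins with the second. A simple decay from baseline cannot represent this.

Record five baseline pulses and at least two co-applications without preincubation. Normalize to the fifth baseline and average each pulse over about ten cells. Check the chip in separate cells with 100 nM fipronil, which inhibits immediately, and the inactive enantiomer, which should stay near baseline. Report the rise, subsequent block and preincubation IC50 separately.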